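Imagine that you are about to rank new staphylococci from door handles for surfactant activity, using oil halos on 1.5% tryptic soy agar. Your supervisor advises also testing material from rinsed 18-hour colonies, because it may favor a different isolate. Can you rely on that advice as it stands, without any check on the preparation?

Follow it, but add a handling control. A halo registers activity around a colony, whereas an extract registers activity recovered from it, so their rankings need not match. Indeed, S. aureus L0021-02 trails S. epidermidis L0021-06 by 24-hour halo but leads by rinsed 18-hour extract. Whether that carries over to other isolates or matched, unrinsed colonies remains open.

Therefore, prepare both the advised extracts and unrinsed 24-hour suspensions of equal optical density, from three independent cultures. Rank 20 µL drops by width after one minute on Parafilm M, and report each preparation's leader beside the halo leader.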